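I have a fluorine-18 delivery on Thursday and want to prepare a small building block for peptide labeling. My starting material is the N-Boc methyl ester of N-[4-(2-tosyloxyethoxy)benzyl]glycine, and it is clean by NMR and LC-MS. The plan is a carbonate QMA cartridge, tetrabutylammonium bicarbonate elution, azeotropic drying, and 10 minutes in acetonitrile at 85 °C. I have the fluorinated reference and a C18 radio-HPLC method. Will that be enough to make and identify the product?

Basic elution followed by heating and a C18 check is the standard route, and its weakness is that it can racemize an amino acid ester without your seeing it. That requires an enolizable stereocenter. Where one exists, N-trityl and tert-butyl protection appears to help far more than tosylate elution, and bicarbonate conditioning only makes a tosylate eluate more basic.

Your starting material is a glycine derivative. Its alpha carbon bears two hydrogens, and the rest of the molecule has no stereocenter either. There is no configuration to lose, so your plan is appropriate and needs neither a new precursor nor a chiral column.

On Thursday, trap and elute as you normally do, dry thoroughly, and run the 10 minute reaction. Measure incorporation by radio-TLC, since free fluoride can be retained on HPLC columns. Coinject a diluted aliquot with your reference and confirm that the radioactive and UV peaks match, allowing for the delay between detectors. If conversion is poor, check dryness and precursor amount first.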